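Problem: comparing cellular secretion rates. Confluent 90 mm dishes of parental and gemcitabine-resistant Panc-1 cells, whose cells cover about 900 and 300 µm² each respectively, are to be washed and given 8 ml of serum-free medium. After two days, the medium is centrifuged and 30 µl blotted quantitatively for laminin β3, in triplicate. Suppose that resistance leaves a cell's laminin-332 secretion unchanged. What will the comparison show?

The resistant sample will give a laminin β3 band roughly three times as strong, even though each cell secretes at the same rate.

Both dishes are confluent, so cell number is set by the area each cell covers. A 90 mm dish offers roughly 60 cm², enough for about 7 million parental cells at 900 µm² each, or 20 million resistant cells at 300 µm² each. Both populations secrete into 8 ml for two days, so the resistant medium accumulates about three times as much laminin-332. Loading 30 µl of each carries that difference straight onto the blot, and triplicates will simply reproduce it.

Reading this band as increased secretion per cell would be wrong. Count the cells in each dish when the medium is collected, then divide the signal by that count or load volumes representing equal cell numbers, here about 30 µl of parental medium against 10 µl of resistant medium. After that correction, the two lines should give approximately equal signals.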